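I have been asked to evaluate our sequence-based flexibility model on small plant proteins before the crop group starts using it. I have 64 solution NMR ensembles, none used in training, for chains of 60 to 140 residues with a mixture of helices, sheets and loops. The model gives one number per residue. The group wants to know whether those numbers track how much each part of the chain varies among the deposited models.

What could score well here while knowing almost nothing? Loops usually vary more than helices and strands, so any loop detector will correlate with RMSD. Controlling for disorder and distance from the termini would leave that intact, because ordered regions contain loops too.

My deciding test must therefore be against a crude rule. I will run PSIPRED and assign helix = 1, strand = 2 and coil = 3. Observed assignments would give the rule information our model lacks.

For the target, I will superpose models in sliding ten-residue windows and average each residue's RMSD over its windows. For each protein, I will compute both Spearman correlations, averaging tied ranks, and take d = ρ(model) − ρ(rule). I need a positive median d and a significant Wilcoxon signed-rank test. Even established predictors can fail that.

The group also needs a scale, so I will score CABSflex identically, starting from one experimental model per protein. I expect only about 0.7, even with the structure known. A pass will support ranking local variability, but not amplitudes or timescales.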